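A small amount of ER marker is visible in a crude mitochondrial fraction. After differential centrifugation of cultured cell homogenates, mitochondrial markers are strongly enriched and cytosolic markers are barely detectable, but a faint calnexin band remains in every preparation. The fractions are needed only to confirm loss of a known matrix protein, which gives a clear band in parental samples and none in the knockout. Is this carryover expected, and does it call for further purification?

Yes, the carryover is expected, and you do not need further purification. The ER is physically tethered to mitochondria, and calnexin is abundant at those contact sites, so some routinely pellets with them during differential centrifugation. Strong mitochondrial enrichment, barely detectable cytosolic markers and a faint calnexin band describe a good crude preparation.

It also has no bearing on your conclusion. You are asking whether a known matrix protein is present, and a little ER cannot make its band disappear from the knockout. Additional purification would cost time and material without strengthening that result.

For the final figure, I would keep the preparation as it is and include the following:

1. Load equal amounts of parental and knockout fractions on the same gel, typically 10 to 20 µg per lane, and record a total protein stain.

2. Show an unrelated matrix protein, such as citrate synthase or HSP60. This demonstrates comparable recovery of matrix contents, which an outer membrane marker such as VDAC or TOM20 cannot establish.

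3. Keep a longer exposure of the target blot. If you want to state a detection limit, add parental lanes at 25%, 10% and 5% of the normal load.

4. Show the calnexin and cytosolic marker panels alongside the starting homogenate, so readers can judge the enrichment.

If your existing blots already show comparable loading and matrix recovery, there is no reason to repeat them. Describe the material as a crude or mitochondria-enriched fraction and present it with the genotyping.

A Percoll or sucrose gradient would become worthwhile only if you later needed to distinguish ER from mitochondrial localisation, or to measure lipids or activities shared by both organelles. For now, freeze the remaining fractions in single-use aliquots at -80°C for any repeat blots, and go ahead with your experiments on the knockout.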